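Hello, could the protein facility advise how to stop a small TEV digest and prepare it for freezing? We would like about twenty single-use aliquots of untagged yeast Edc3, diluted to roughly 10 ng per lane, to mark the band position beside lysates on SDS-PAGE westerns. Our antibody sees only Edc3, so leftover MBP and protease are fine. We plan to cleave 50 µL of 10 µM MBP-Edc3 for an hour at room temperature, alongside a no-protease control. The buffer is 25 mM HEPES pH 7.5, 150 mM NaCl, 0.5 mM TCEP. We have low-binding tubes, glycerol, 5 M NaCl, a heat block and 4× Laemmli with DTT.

Removing MBP also removes a solubility aid. Yeast Edc3 self-associates and has a disordered region that promotes condensation, so at 10 µM in 150 mM NaCl the cleaved protein might form droplets or coat the tube. Would that matter here? It would if you spun the digest or transferred part of it while native, since you could leave Edc3 behind. Adding SDS to the entire reaction in its original tube should recover that material.

Extra salt might discourage condensation, but it would be solving a problem that SDS already handles. Additional glycerol is equally unnecessary, because a size marker need not remain folded and Laemmli already contains some. Laemmli and heat also inactivate TEV, so no separate stopping step is needed.

What about dilution? Nanogram amounts of protein can disappear onto plastic from plain buffer. Using 1× Laemmli as the diluent keeps Edc3 coated in detergent, and your low-binding tubes suit the job. SDS may precipitate in the cold, but it redissolves on warming.

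Incomplete cleavage would leave a fusion band roughly 40 kDa above Edc3, easily identified from the no-protease control. A residue or two left by TEV should not visibly alter migration. Neither warrants optimising the digest.

At about 61 kDa, 10 µM Edc3 is 0.61 mg/mL, giving roughly 30 µg if cleavage is complete. That is far more than twenty lanes require.

After the hour, add 17 µL of 4× Laemmli with DTT directly to the digest, mix, and heat at 95 °C for five minutes. This gives about 460 ng/µL. Dilute 10 µL into 190 µL of 1× Laemmli, then 20 µL of that into 440 µL, reaching about 1 ng/µL. Treat the control identically. Freeze twenty 12 µL aliquots and the remaining stock at −80 °C, or −20 °C if more convenient. To use one, warm it until clear, mix and load 10 µL.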